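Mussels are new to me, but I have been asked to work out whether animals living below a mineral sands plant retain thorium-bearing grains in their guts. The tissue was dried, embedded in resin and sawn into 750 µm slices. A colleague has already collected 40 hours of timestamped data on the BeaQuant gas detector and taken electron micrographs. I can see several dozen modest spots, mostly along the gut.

The location is tempting, but a hollow gut is also somewhere resin might leave air. These slices are far above 100 µm, so surface pockets could light up in the detector, probably by charging and discharging. My instinct was to rotate the mount and see whether the spots follow, but a pocket would follow just as a grain does. Energy spectra would not be dependable either.

What I need is already in the timestamps. For each spot, bright ones included, I'll plot the share of counts in 25 equal windows from the very start. Thorium-bearing grains should tick along evenly. Pockets usually build up over several hours and then hold, while dust and electronic faults tail off. Trimming the beginning as warm-up could therefore make a pocket look real.

I'll judge the wiggles against counting noise, roughly the square root of the mean raw count per window, and leave sparse traces unclassified. Next I'll look for voids beneath rising spots and map elements at steady ones. My report will give the thickness and list steady sources, likely artifacts and uncertain spots separately.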